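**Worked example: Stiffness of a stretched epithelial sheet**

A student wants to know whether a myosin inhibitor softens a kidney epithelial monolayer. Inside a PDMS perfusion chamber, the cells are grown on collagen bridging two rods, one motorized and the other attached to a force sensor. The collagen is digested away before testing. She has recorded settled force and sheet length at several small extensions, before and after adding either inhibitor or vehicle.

Begin by asking what carries the load. When cells adhere to a much stiffer PDMS membrane, static stretch mainly measures the polymer. Recoil time compared with a stripped device may then expose the tissue, although experience is mixed and each setup needs checking with and without cells. Here only cells span the rods. The chamber bears none of the measured force, so ordinary static analysis applies.

Subtract the sensor's zero reading from each force F. Calculate stress as σ = F/(wh), using the sheet's initial width w and thickness h, and strain as ε = (L − L₀)/L₀, where L₀ is the length at which it is just taut. Fit the linear portion of stress against strain. Its slope estimates the equilibrium modulus. If thickness is uncertain, report the slope of F/w instead.

Exclude sheets that tore or peeled from a rod, and confirm that digestion was complete. Then compare each sheet's slope before and after treatment. A decrease exceeding both the vehicle change and replicate variation indicates softening.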